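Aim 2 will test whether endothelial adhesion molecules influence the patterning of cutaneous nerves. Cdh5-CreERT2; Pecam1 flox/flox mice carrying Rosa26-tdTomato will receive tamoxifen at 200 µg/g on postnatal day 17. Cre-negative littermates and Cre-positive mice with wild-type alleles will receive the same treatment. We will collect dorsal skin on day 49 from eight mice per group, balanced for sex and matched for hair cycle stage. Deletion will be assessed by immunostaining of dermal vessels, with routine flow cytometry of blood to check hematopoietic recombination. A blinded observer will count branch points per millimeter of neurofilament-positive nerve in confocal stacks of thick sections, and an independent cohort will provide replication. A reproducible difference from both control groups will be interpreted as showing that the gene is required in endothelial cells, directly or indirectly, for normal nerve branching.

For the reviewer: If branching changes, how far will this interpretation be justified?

The interpretation depends chiefly on whether deletion stays within endothelium, because platelets and leukocytes also express PECAM1. Cdh5-expressing endothelium gives rise to blood cells in the embryo, so induction at that stage could pass the deletion to dermal macrophages and mast cells, which can influence nerves and would be missed in a blood sample. By postnatal day 17, however, that transition is over. Tamoxifen lingering for several days will not reopen it, and the planned flow cytometry should reveal any appreciable recombination in the marrow lineages that supply the skin.

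Tamoxifen may pass between cagemates through grooming or excreta, but every group is dosed, so there is no untreated control to contaminate. Its own effects on nerves and hair follicles are shared with the Cre-negative littermates, while the Cre-positive controls account for toxicity of the activated recombinase. Matching hair cycle stage removes another serious alternative, since cutaneous innervation remodels as follicles cycle.

The drug will also reach endothelium throughout the body, including lymphatics and the vessels of sensory ganglia. A change in branching could therefore arise outside the skin, or through altered permeability, leukocyte entry or loss of PECAM1 shed from vessels. Each of these still begins with loss of the gene in endothelial cells and falls within the words "directly or indirectly." Recombined cells might conceivably adopt a mesenchymal fate, but little of this is expected in uninjured skin, and the initiating event would again be endothelial.

The timing and readout set the scope of the result. Much of the innervation is established before day 17, so a difference would concern later growth, remodeling or maintenance of neurofilament-positive fibers. Blinded counting and an independent cohort make observer bias and chance unlikely explanations.

I am confident that a reproducible difference from both controls, with deletion confirmed and blood essentially unrecombined, would justify the interpretation as worded. I recommend that the aim proceed as proposed.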